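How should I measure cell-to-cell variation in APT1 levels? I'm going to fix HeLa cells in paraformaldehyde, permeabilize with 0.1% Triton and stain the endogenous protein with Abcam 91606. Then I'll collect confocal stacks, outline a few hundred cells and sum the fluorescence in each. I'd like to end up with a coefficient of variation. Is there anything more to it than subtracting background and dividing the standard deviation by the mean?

First make sure that the fluorescence is APT1. Triton staining can miss the endogenous protein, leaving you with the variation in background. Antigen retrieval with SDS and heat reveals mainly mitochondrial staining in HeLa cells. Not every lab gets the same result, so compare the two preparations.

1. Grow control and APT1-depleted cells on enough coverslips to try both treatments on each.
2. Fix in 3% paraformaldehyde for 20 minutes at 37°C. Quench in 50 mM ammonium chloride for 10 minutes. Follow each step with three PBS washes.
3. Treat one set with 0.1% Triton for 5 minutes. Put the other in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes (try room temperature), then heat that plate at 95°C for 5 minutes with the coverslips submerged.
4. Wash three times and block overnight in PBS with 0.5% BSA.
5. Apply your rabbit antibody at 1:500 with mouse anti-TOM20 to mark mitochondria, and then the secondaries. Each incubation takes 30 minutes at room temperature and is followed by three washes.
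6. Image control and depleted cells at identical settings.

Look for signal that vanishes on depletion. Don't aim for the familiar Golgi and plasma membrane picture, which an mCitrine tag causes. Stay with Triton if it passes, and switch if only retrieval passes. If both pass with different patterns, resolve the location by fractionation. If neither passes, verify expression and depletion by blot, then try another antibody.

Retrieval could strip APT1 from some compartments, so describe your result as variation in APT1 staining.

With the preparation chosen, collect unsaturated stacks and subtract the background estimated from depleted cells, scaled to each cell's size. Then divide the standard deviation of the corrected cell totals by their mean.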